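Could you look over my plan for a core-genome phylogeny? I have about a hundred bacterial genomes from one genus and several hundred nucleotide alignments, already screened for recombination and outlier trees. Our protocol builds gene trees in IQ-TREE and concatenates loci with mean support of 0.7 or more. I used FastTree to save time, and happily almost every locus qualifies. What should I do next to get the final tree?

Your cutoff was set for IQ-TREE, but your scores came from FastTree. Its SH-like supports run much higher than SH-aLRT supports, even on the same scale, so your filter may be doing almost nothing. Rebuild the gene trees, one per core, with `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Average each tree's internal supports, counting zeros, divide by 100, and reapply 0.7. Allow roughly five times the runtime, and expect considerably fewer loci. Then concatenate those and run several independent IQ-TREE searches with model selection.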